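A branched microglial cell stained with the lectin IB4 can be almost invisible in a mixed rat brain culture, while its round neighbour shines. Both are microglia, but a count based on that stain leaves out many of the branched ones.

The probe FastAct_X, developed for eukaryotic actin, gives little signal in Lokiarchaeum, probably because it binds that microbe's actin differently. With either stain, brightness depends on which form is present as well as on how much.

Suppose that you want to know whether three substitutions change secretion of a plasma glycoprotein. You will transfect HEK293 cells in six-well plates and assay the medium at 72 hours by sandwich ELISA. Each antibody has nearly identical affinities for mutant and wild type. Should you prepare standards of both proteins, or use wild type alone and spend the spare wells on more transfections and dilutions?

Match the parts before choosing.

| Detector | Familiar form | Form at risk | False conclusion |
|---|---|---|---|
| IB4 | Round cells | Branched cells | Few microglia |
| FastAct_X | Eukaryotic actin | Archaeal actin | Little actin |
| Antibody pair | Wild type | Mutant | Poor secretion |

The match has limits. The mutant might read high instead, mimicking enhanced secretion. Also, a nearly blind stain needs replacing, whereas an ELISA with a constant bias can be recalibrated.

Prepare both standards. Affinity measurements on single antibodies don't test detection of protein that is already held, and a variant can pass them yet be misread about fourfold. A possible reason is that capture alters the distant detection epitope. Extra transfections and dilutions would all carry the same error.

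Purify each protein from the same HEK293 process and determine its concentration by A280. Run both series on one plate in medium, fit four-parameter logistic curves, and read each sample against its own protein. Attribute a difference to secretion only if it survives that calibration.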